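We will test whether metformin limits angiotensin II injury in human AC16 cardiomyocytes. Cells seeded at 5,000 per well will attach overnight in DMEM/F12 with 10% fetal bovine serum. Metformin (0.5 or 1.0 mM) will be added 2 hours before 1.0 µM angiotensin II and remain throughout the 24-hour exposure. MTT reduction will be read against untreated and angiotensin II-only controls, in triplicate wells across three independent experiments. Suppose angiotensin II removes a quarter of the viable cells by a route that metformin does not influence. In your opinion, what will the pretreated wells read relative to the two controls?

The obvious expectation is that the pretreated wells will match the angiotensin II-only wells, at about 75% of the untreated signal. MTT reduction roughly tracks viable cell number at this seeding density, and the same quarter of the cells is lost with or without metformin.

What could undo this is that MTT measures reducing activity, and metformin acts on metabolism. It weakly inhibits respiratory complex I and promotes glycolysis, which can change the formazan produced per cell or slow proliferation. To mimic full protection, it would have to raise the signal per surviving cell by a third, and even half protection would need about 17%. Large metabolic effects are more typical of several millimolar metformin, longer exposures or scarce glucose. Here the exposure is at most 1 mM for 26 hours, and standard DMEM/F12 supplies about 17.5 mM glucose plus pyruvate, both of which cushion cells against partial complex I inhibition. Much MTT reduction also occurs outside mitochondria. As a rough estimate, I would expect a shift of a few percentage points in either direction, comparable to ordinary assay scatter. Metformin-only wells would measure that shift, but it is unlikely to approach the 25-point gap between the controls.

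The straightforward expectation holds. At both doses, the pretreated wells should read roughly 75% of untreated and close to angiotensin II alone, indicating no protection.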